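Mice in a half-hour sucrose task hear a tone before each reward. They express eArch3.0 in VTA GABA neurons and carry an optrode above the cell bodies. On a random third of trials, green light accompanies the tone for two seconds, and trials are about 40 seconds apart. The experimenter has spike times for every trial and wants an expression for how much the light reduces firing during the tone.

Spike counts arise from firing rate multiplied by observation time. If light leaves a fraction f of the normal tone rate r, expected counts are 2r unlit and 2fr lit. Dividing cancels r, so percentage suppression is 100 × (1 − mean lit count / mean unlit count).

Over minutes of continuous light, Arch can let f drift toward one, which favors eNpHR3.0 and time-resolved analysis. These widely spaced two-second exposures involve no prolonged pumping, so keep Arch and the simple ratio. Opsin results differ among labs, so confirm the drop in your own rasters.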